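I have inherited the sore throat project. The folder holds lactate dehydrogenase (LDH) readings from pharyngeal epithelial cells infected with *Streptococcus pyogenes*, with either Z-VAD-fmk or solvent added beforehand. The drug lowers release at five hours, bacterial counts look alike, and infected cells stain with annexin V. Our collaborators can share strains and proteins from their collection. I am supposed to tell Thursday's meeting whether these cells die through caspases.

There are two organisms in these wells, and the drug might act on either. In *Staphylococcus aureus*, the secreted protease staphopain A promotes epithelial death with blebbing and annexin V staining, and Z-VAD-fmk inhibits the purified enzyme. Invasion and early replication are normal without it. Counts and staining like ours would therefore miss a bacterial target.

First, I need to check what our organism secretes. It makes SpeB, a cysteine protease, so I have a candidate. I cannot assume that the staphylococcal behavior carries over, and even there, nobody knows how much protection direct inhibition explains inside cells.

Second, I will titrate Z-VAD-fmk against purified SpeB using a fluorogenic substrate, spanning our working concentration. I need vehicle, no-enzyme and E-64 controls. Rescuing cells with E-64d would settle little, because it too could act on either organism.

Third, I will request existing wild-type, SpeB-deficient and complemented strains and test each with drug and vehicle. After subtracting matched uninfected values, protection is 1 − (drug LDH / vehicle LDH). This comparison matters most, although it rests on reasoning and is not a validated test. If the drug still protects against the mutant, it has another target. If protection disappears, it could be inhibiting either SpeB or caspases downstream of SpeB. Adding enzyme to the medium would not reproduce delivery by intracellular bacteria.

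Fourth, I will keep sampling until the mutant causes measurable lysis. Losing a protease may merely delay death, and a denominator near zero makes my ratio useless.

Fifth, I will infect caspase knockout cells, and image the parental cells to see whether caspase activation precedes membrane rupture. Late activation would not show causation.

On Thursday I will say that Z-VAD-fmk reduced LDH release at five hours, and that we have yet to establish whose enzyme it inhibited.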